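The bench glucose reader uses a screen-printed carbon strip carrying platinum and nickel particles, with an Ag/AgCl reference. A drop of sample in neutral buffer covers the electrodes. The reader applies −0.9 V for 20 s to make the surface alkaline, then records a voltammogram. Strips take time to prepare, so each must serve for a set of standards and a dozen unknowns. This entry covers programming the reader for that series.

1. Condition the strip by running steps 2–4 five times with fresh buffer, which lowers the background.
2. Apply the pulse, then immediately sweep from 0 to +0.8 V and back at 50 mV/s. Keep the drop still so that the hydroxide stays near the surface.
3. **Hold −0.2 V for 60 s in the same drop.** Otherwise, later samples can read low. Platinum supplies hydroxide, but nickel oxidizes the glucose, and the resulting gluconate probably clings to oxidized nickel until the potential turns mildly negative. Do not borrow platinum's oxidative cleaning, since even 0 to +0.2 V makes reuse worse. The next −0.9 V pulse will not do this job either.
4. Change the drop only after the hold, so that released material leaves with it.
5. Verify the setting, because it rests on limited evidence. Repeat the top standard on separate strips with no hold and with holds near −0.2 V, and keep whichever gives the steadiest raw currents. Confirm that blanks return to baseline and added glucose is recovered.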